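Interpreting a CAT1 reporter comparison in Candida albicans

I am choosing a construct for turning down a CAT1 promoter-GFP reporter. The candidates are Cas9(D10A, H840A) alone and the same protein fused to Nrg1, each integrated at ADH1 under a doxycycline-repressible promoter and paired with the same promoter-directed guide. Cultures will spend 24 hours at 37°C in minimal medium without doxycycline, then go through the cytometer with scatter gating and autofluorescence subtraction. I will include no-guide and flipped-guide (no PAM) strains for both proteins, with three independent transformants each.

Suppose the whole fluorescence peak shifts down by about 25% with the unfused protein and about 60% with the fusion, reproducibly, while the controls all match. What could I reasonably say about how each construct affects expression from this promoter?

If this comparison misled despite matching controls, the fault would probably be something that requires a working guide. General effects of extra Nrg1, including altered filamentation at 37°C, would already appear in the no-guide and flipped-guide fusion strains.

One such blind spot is the native CAT1 promoter, which the guide probably also binds. Less catalase could raise peroxide levels and feed back on the reporter. However, unstressed cells retain other peroxide defences, and this feedback would tend to mask repression, so it is unlikely to create either shift or reverse their order.

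Another is that the fusion might simply accumulate better and occupy the site more often. It would need substantially higher occupancy to explain more than twice the reduction. With the same locus, promoter and guide, added repression by Nrg1 is much likelier, and either explanation favours the same construct.

The reasonable conclusion is that both constructs repress this promoter in a guide-dependent way, leaving about 75% of control fluorescence with dCas9 and 40% with dCas9-Nrg1. The whole-peak shifts indicate partial repression across the population, consistent with steric interference by dCas9 plus corepressor recruitment by Nrg1. The fusion is the better choice for this guide and these conditions.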